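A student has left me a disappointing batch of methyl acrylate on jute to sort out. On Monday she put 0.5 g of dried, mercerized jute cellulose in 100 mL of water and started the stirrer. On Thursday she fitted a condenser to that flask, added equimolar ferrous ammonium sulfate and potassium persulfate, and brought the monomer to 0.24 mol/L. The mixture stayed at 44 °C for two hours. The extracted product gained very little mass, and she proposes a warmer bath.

Before agreeing, I want to know what state the fiber was in. When dried, mercerized cellulose goes straight into this reaction, it can remain almost ungrafted, probably because the reagents cannot enter its closed pores. Adjusting the bath would then miss the cause. Her jute, however, was stirring in water from Monday to Thursday, well beyond the usual day of reswelling. That concern does not apply here.

Her reading is the sensible one. This reaction gives very little grafting in the mid-forties, and the working range is 55–65 °C.

We will repeat her preparation in the fume hood with the same amounts. After 10–15 minutes with the initiator at 40 °C, we will add the distilled monomer slowly and hold the liquid at 60 °C for two hours. Then we will wash the product, extract it with acetone in the Soxhlet for 72 hours, dry it, and express the gain as a percentage of the initial dry mass. Should that still be low, I will look at the persulfate dose and reaction time next.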